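Lagged mutual information is used to find excitatory synapses by asking how well one neuron's spikes predict another's activity. It also rewards predicting silence, so unconnected pairs whose firing is anticorrelated crowd the top of the ranking.

Hi-C, which sequences contacts between stretches of DNA, can be used to count chromosomes. Using all reads overcounts the inactive X, possibly because folding affects how many internal contacts are recovered. Both scores respond to something besides their target.

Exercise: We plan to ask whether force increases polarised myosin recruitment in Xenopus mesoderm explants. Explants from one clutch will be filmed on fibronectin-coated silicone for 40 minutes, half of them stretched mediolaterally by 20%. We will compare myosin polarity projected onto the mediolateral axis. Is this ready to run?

Solution: The treatment alters geometry, and geometry feeds the readout. Alignment is the counterpart of anticorrelation or folding, so stretched explants may appear to recruit more than they do.

A pull can turn myosin-rich junctions towards the scoring axis, increasing the score with no added myosin. The evidence comes from flies, where labs differ, so check by plotting junction orientations in both groups. Revise the analysis before starting. For each cell, fit intensity against junction angle as m + a·cos2θ + b·sin2θ, and obtain A = √(a² + b²). Compare A and dA/dt with explants as replicates, and treat alignment separately. A difference found only after projection points to rotation.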